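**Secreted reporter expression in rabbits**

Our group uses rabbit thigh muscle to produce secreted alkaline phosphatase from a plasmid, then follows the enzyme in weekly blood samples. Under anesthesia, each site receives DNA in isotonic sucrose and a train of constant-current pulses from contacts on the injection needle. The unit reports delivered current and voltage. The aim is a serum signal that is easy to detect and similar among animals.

1. Determine conductance, G = I/V, in uninjected muscle at the working settings. A saline-injected site is a misleading reference because saline conducts better than muscle.
2. Have the unit armed before dosing, with room for roughly double the baseline voltage. Sucrose lowers conductance, and the resulting rise in voltage is what strengthens the field.
3. **Keep the needle centered and pulse directly after emptying it.** This matters most. Soaking time seems helpful, but conductance rebounds, probably as ions move in and fluid drains away. In mice, expect a minute to erase over a third of the drop and about half the expression. Five minutes erases the field advantage, even with a large injection.
4. Finish one site before starting another, and write down each delay, since uneven timing adds variation.
5. Confirm that pulse conductance was below baseline. Otherwise, count on no extra field and review speed, needle position and backflow.
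6. Pilot waits of zero, one and five minutes in separate muscles, measuring conductance and local expression. The mouse guidance has a narrow basis, and rabbit perfusion and injection volumes may change the rate.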